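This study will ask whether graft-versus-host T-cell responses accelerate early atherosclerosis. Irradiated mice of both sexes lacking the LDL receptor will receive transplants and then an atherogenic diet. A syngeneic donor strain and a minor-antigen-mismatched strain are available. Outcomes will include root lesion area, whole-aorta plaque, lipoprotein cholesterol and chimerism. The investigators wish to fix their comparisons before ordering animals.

Each donor's marrow will be given with and without its T cells in a single cohort. A simple comparison between donors could mislead, since BALB/b grafts in such B6 recipients can show smaller lesions than independently run B6 grafts even though BALB/b T cells enlarge them. Results are mixed across laboratories, and this cohort will serve as our own check.

We will model plaque using donor, T-cell addition, their interaction and sex. The main contrast will be mismatched marrow with versus without T cells. The marrow-only contrast will estimate any baseline gap, and lipids and chimerism will be reported by group.

If the data support it, the report may say, "T cells increased plaque more with the mismatched donor." It would overreach to say, "Resistant donor genes lowered the baseline," because genetics and mismatch change together. "T cells attacked the artery" would also go too far, as raised cholesterol might account for the added plaque.

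We will attribute harm to alloreactivity only if the interaction shows a greater increase with mismatched T cells.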